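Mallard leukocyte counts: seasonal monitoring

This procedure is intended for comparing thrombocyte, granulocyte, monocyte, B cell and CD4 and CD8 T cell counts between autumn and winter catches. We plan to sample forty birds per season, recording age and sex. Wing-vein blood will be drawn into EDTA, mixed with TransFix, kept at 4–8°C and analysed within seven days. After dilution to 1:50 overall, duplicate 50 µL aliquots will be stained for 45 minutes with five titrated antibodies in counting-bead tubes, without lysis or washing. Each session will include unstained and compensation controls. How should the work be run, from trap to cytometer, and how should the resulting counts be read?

Avian red cells and thrombocytes are nucleated, so mammalian lysis methods work poorly. Here antibodies pick out the white cells and thrombocytes, omitting washes prevents cell loss, and beads reveal the volume analysed.

Capture stress can raise heterophils and lower lymphocytes within roughly an hour, but should not create a seasonal difference if both catches are handled alike. Check traps frequently, bleed promptly at a consistent time of day, and record the delay. Mix with EDTA and TransFix immediately, discard clotted samples, and keep storage times similar between seasons. Reverse-pipette the aliquots, stain in darkness and resuspend before acquisition. Trigger on fluorescence, retaining the beads, then gate singlets and identify populations by markers and scatter.

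Each tube contains 1 µL of blood, so cells per microlitre equal cell events divided by bead events, multiplied by beads per tube. Average the duplicates and compare seasons with birds as the replicates, adjusting for age and sex. Read differences as changes in circulating cell numbers, which alone establish neither infection nor immune competence.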